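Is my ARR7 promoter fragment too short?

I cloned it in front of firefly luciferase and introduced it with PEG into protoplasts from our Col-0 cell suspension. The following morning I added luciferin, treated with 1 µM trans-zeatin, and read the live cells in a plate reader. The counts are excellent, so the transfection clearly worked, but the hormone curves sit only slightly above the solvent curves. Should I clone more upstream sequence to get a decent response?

Transfected protoplasts make luciferase from the plasmid even when no cytokinin is present. By morning, that stockpile probably dwarfs whatever the hormone adds, which would explain both your excellent counts and your small effect. Normalizing to starting values won't recover the response, so change the schedule before you reclone.

Finish the washes early and hold the cells at about 25°C for six hours. Dispense at least four solvent and four hormone wells from each transfection, supply D-luciferin at 200 µM, and read at 5-minute intervals. At hour seven, add your zeatin or solvent and carry straight on for up to ten hours. Fast promoters peak an hour or two after treatment. Confirm that the baselines matched, then report both treated/mock and treated − mock from the areas after treatment.

This timing is drawn from just one cell line, so compare 4, 6 and 8 hours with your present rest, judging by separation over noise. You can also run qPCR on an endogenous target. If it rises while the light barely moves, the cells are perceiving the hormone.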